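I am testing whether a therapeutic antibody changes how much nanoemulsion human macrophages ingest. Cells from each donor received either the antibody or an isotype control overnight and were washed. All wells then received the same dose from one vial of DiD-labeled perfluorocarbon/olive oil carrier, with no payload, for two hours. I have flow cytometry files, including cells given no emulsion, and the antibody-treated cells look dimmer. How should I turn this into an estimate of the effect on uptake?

You can use the ordinary ratio of background-corrected signals. A treatment can masquerade as lower uptake when it is packed into the droplets and dims their dye, as curcumin can with DiD despite the distance between their spectra. That situation calls for comparing matched loaded and empty emulsions. Your wells all received the same empty carrier, so the droplets started out equally bright in both arms.

Gate on live single cells, using identical detector settings and gates throughout. Take the median DiD intensity of each sample and subtract the median of the corresponding cells given no emulsion. Average technical replicates, then calculate this for each donor:

Relative uptake = corrected antibody signal/corrected isotype signal.

Analyze the log ratios with donor as the independent unit, and report their geometric mean on the original scale with a confidence interval. As in any uptake assay, check viability and use a 4 °C incubation to estimate surface binding.

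If those checks are satisfactory and the interval lies below 1, report reduced uptake. You can keep DiD without any formulation correction.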